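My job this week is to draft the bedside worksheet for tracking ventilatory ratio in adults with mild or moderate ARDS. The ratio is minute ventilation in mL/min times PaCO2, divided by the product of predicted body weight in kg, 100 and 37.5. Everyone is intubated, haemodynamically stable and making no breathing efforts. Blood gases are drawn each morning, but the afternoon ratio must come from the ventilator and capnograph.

The CO2 input matters most. Ordinary end-tidal values could shrink my ratios by roughly a fifth, yet that deficit isn't fixed dilution, because a long pause and slow exhalation remove it on average. I'll record usual minute ventilation first. If the patient can tolerate it, I'll set a 4-second expiration, hold at end-inspiration for 10 seconds, take the first exhalation's final PCO2 and restore the settings. I'll enter it without a dead-space correction, expecting it to run 1–2 mm Hg high (SD about 3). Validation is limited, so I'll compare it with the morning gases.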